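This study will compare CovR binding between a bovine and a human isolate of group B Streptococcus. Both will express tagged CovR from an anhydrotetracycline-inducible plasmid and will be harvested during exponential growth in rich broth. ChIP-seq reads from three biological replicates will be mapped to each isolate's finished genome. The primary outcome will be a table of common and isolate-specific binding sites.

At one low inducer dose, a strain can show fewer than half as many strong CovR peaks as another, making shared sites appear specific. We will therefore sequence both isolates at 50 and 200 ng/ml, with untagged and uninduced controls. Western blots will measure abundance, and Phos-tag gels will measure phosphorylation.

Sites exceeding fourfold enrichment with an irreproducible discovery rate below 0.05 in each isolate, at either dose, will be classed as common. Enrichment will be compared per site, separately for promoters and other regions. Weaker signals above onefold will remain unresolved.

Lower phosphorylation may explain such a gap, as phosphorylation increases promoter affinity in vitro. Less tagged protein or poorer ChIP recovery could also produce it. The design stays the same under each explanation. Laboratories differ in their findings on phosphorylation and binding, so we will check our isolates by ChIP-qPCR at sequence-identical sites.

Phosphorylation differences can conceal sites in either isolate. We will assign specificity only after reviewing phosphorylation, gene presence and local sequence.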